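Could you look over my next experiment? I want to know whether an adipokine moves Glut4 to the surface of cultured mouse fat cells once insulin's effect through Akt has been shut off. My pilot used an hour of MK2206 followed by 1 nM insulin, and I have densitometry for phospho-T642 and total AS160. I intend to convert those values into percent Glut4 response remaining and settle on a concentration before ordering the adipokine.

Drop the conversion. Translocation can be gone while T642 remains substantially phosphorylated, so even a discounted estimate could lead you to overdose. Here is my plan.

**Measure the response.** Express HA-Glut4-GFP near endogenous levels. After two serum-free hours, apply vehicle or MK2206 in half-log steps from 0.01 to 10 µM for an hour, then incubate for 30 minutes with or without 1 nM insulin. Stain without permeabilizing, and score background-corrected HA/GFP in roughly 50 cells per condition across three or more experiments.

**Pick the concentration.** Divide insulin's increment over drug alone by its increment over vehicle alone. Use the lowest dose leaving no more than a preset 5–10%. About 1 µM will probably suffice.

**Establish specificity.** Near-endogenous levels of drug-resistant Akt2-W80A should restore the normal insulin dose-response at that concentration and have no effect without drug. Its resistance is uncertain above 1 µM.

Findings differ among laboratories, so verify both block and rescue in your cells before adding the adipokine. Remember that other Akt outputs may still be active.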